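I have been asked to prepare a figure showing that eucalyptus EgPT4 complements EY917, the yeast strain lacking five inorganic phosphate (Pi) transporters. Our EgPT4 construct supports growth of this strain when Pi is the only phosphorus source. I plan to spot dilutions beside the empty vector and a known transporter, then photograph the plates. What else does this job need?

Spots grow on these plates when the introduced protein brings in enough Pi to sustain division. A blank spot is harder to read, because a candidate can fail on Pi alone yet outgrow the empty vector when 1 mM glycerol-3-phosphate (G3P) is also present. I know that only for EgPT8, on plates judged by eye, but I would run both kinds of plate before calling anything inactive.

Does that affect me? EgPT4 is related to EgPT8, but it rescues on Pi alone, so I have no failure to explain. Adding G3P would just let the empty vector grow by bypassing the selection.

I will grow the cells to an OD600 of 1 in selective medium with 1 mM G3P, starve them of phosphate for 4 hours, adjust to 0.5 and spot tenfold dilutions. The known transporter should grow and the empty vector should not. I will use ordinary Pi-only plates at pH 5.8 and 28°C, and take the photographs on days three and six.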